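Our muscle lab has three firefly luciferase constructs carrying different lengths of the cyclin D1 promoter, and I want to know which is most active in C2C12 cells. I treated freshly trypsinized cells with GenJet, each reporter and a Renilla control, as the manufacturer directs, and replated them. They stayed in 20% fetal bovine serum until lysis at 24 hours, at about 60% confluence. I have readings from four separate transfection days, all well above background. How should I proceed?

You can analyze the readings you have. The manufacturer's suspension procedure becomes a liability when C2C12 cells are expected to form myotubes afterward. They then differentiate badly and give little expression, so one transfects an intact monolayer instead. Your cells were lysed after one day, subconfluent and in high serum. They were never asked to fuse, and dividing myoblasts suit a question about cyclin D1.

First, subtract the background of untransfected lysate from each luciferase channel. Divide firefly by Renilla for every well, and average the replicate wells for each construct within each day. Look over the raw Renilla values for failed wells or a consistent shift with one construct.

Next, take logarithms of the ratios and compare constructs by analysis of variance, with transfection day as a blocking factor. Your sample size is four, since the days are the independent repeats. Report pairwise fold differences with confidence intervals adjusted for the three comparisons.

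Describe the outcome as promoter activity in proliferating myoblasts, and use the same transfection procedure for any further repeats.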